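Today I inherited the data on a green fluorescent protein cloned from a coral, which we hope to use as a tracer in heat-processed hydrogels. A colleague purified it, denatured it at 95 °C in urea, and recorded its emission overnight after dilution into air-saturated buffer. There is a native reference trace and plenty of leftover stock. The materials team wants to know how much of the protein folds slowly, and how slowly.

Returning emission can have two sources in such a recording: existing chromophores whose barrels refold, and new chromophores completed in protein that was previously immature. The second needs no deliberate reduction, so simply labelling the tail "slow folding" could give the team an oxidation rate.

For GFP, that extra phase is typically a tenth to a fifth of recovery, near 0.02 min⁻¹. The assignment is inferred from closely related variants, though, and maturation rates vary about tenfold. I cannot borrow that number for a coral protein.

I will denature leftover stock with 5 mM dithionite, dilute it into the same aerated buffer without reductant, and fit a single rising exponential over about five half-times to get kmat. The reference-corrected overnight trace gets F = ΣAi[1 − exp(−ki·t)], with three free rates if justified. Should the slowest agree with kmat, I will set A3 aside as maturation and give the team k2 and A2/(A1 + A2). Otherwise, I will investigate aggregation and trapped intermediates. An oxygen-free run should lose the tail if it is maturation.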